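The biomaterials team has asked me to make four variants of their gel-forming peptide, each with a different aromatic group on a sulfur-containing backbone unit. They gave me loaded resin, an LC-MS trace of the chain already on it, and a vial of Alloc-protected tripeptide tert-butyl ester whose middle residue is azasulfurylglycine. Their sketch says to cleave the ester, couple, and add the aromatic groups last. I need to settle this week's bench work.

I should leave that ester alone for now. The hydrazide nitrogen next to the sulfonyl is unsubstituted, so activating the acid could break the fragment and leave most chains with just its Alloc-bearing residue. The beads would still pass a Kaiser test.

My first reaction will therefore mask that nitrogen with Fmoc. It takes Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4) in aqueous dioxane, held at 0 °C for 1 hour and room temperature for 18. After a column, I can cleave the ester in 1:1 TFA/dichloromethane for 1.5 hours and couple with acid, diisopropylcarbodiimide and HOBt (1.25 equivalents apiece) in DMF for 18 hours. I will cap with acetic anhydride before two 30-minute treatments with 20% piperidine in DMF. Their Alloc survives this, so alkylation can follow.

The precedent is narrow, and this gelator may behave differently. Before splitting the resin, I will search a test cleavage by LC-MS for a peak below the unsubstituted target by 94 Da plus the fragment's last residue.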